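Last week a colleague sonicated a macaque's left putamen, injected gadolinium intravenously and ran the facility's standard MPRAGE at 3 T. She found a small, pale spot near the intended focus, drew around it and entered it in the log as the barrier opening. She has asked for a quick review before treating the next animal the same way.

Her spot may be only part of the opening, as mildly enhancing gray matter is easily lost on MPRAGE. Substituting FLASH would reduce tissue contrast yet invite her to count vessels as leakage. Next time she should segment a T1-weighted 3D variable-flip-angle turbo spin echo image (T1-SPACE), using TR 700 ms and TE approximately 6.4 ms. Its decisive feature is that flowing blood goes dark while leaked agent remains visible. Because reports from other groups conflict, she should initially run both SPACE and MPRAGE, alternating their order, and judge each against the untreated putamen.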